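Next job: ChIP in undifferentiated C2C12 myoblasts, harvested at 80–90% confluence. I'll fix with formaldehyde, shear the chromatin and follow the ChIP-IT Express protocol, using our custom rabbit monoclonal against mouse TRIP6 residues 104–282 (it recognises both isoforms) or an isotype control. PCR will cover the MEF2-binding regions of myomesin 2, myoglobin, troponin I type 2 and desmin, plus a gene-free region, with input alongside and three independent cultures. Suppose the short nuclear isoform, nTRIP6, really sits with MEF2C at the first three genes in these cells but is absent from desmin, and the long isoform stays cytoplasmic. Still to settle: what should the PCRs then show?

Our PCR responds to DNA crosslinked to whatever the antibody captures. The antibody sees both isoforms, so could long TRIP6 supply the signal? If it stays cytoplasmic during fixation, it cannot be crosslinked to these promoters. Any carried into the lysate could compete for antibody, but isolating nuclei removes much of it, so we'd expect little effect.

Could we miss nTRIP6 because it is tethered through MEF2C? Formaldehyde also links proteins to each other, so indirect binding usually lowers yield without abolishing it. Sticky open chromatin could give a false signal, but that should affect desmin too, making it a useful control. If nTRIP6 were absent everywhere, we'd see all regions near isotype background, with normal input bands.

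Under your assumptions, then, we should see enrichment of myomesin 2, myoglobin and troponin I type 2 with anti-TRIP6, relative to both the isotype control and the gene-free region. Desmin and the gene-free region should stay near background, and input should amplify for all five. Enrichment may be modest, so we should keep the PCR below saturation. We can attribute it to nTRIP6 because of the isoforms' locations, although this ChIP alone won't demonstrate co-occupancy with MEF2C.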